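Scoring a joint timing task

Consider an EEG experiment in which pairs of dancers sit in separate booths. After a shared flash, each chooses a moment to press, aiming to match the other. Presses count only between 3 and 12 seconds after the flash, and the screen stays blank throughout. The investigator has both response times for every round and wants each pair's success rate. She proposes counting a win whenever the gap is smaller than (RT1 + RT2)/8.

This rule can mislead when players are free to react immediately, since similar reaction speeds then produce wins without coordination. Such games call for narrower margins on fast responses. Here, however, nothing counts before 3 seconds, and no signal marks that moment, so the dancers have nothing to race against.

The investigator should proceed as proposed, scoring each round by |RT1 − RT2| < (RT1 + RT2)/8 and dividing wins by rounds played. Because experience with these games is mixed across laboratories, she should check her own scores against the raw gaps.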